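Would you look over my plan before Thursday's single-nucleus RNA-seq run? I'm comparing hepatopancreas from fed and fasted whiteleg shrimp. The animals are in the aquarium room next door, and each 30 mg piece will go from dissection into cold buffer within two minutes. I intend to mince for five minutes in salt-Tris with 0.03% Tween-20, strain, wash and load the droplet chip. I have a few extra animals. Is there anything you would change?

Go ahead with the Tween. Detergent becomes a hazard for this organ when it has been frozen, because thawing in buffer releases the nuclei and leaves them exposed. Your pieces come straight from dissection, so no thaw will have opened the cells, and their membranes still need lysing.

For 4 mL of lysis buffer, mix 2 mL of salt stock (146 mM NaCl, 10 mM Tris-HCl at pH 7.5, 1 mM CaCl₂, 21 mM MgCl₂), 120 µL of 1% Tween-20, 20 µL of 2% BSA and 1.86 mL of nuclease-free water.

Mince each piece in 1 mL on ice for your five minutes. Remove debris with 40 µm and then 20 µm strainers. Dilute to 5 mL with half-strength stock containing 40 U/mL RNase inhibitor, centrifuge at 500 g for five minutes at 4°C, then resuspend and count.

As with any new preparation, run one extra animal first and stain the result. Extend mincing toward ten minutes if whole cells persist, and shorten it if nuclei rupture. On Thursday, alternate fed and fasted animals and keep their timing identical.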